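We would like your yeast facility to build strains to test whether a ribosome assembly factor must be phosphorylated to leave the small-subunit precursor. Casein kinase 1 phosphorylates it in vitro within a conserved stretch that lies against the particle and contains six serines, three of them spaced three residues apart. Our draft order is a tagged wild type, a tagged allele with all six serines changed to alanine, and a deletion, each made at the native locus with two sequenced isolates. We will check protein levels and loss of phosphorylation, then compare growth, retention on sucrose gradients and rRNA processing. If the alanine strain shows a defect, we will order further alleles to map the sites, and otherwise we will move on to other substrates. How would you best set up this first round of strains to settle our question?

The draft lets one allele decide whether the project continues, so a normal result from that allele has to be trustworthy. Native expression, a tagged wild type, duplicate isolates and protein measurements deal adequately with dosage, tag effects, stray mutations and instability. The deletion shows what absence of the factor looks like, although a factor stuck on the particle may behave quite differently.

Changing all six serines has a real advantage, since the kinase cannot fall back on a neighbouring site. But the six need not share a job. Casein kinase 1 favours a serine three residues beyond an existing phosphate, which makes the regularly spaced trio the likely switch. The other three are also conserved and lie against the particle, where their hydroxyl groups may help hold the factor in place.

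If phosphorylation releases the factor by weakening that contact, replacing all six could both remove the switch and loosen the grip that made it necessary. The protein might bind well enough to work, yet leave unaided. It would be present at normal levels and lack phosphorylation, while growth, gradients and rRNA processing all appeared normal. The group would then abandon a substrate whose wild-type form does require phosphorylation, and the narrower allele that could reveal this would never be ordered.

There is no way to tell from the sequence whether such compensation occurs, and the six-alanine strain may well show retention. Still, the position of the stretch makes the risk credible, and one more allele built in parallel costs little. Retention with three alanines but release with six would point to compensation. Retention with both would support a requirement for phosphorylation.

The first round should therefore contain the three drafted strains plus a tagged allele with only the three spaced serines changed to alanine, again as two isolates. If the mutants appear normal, their binding to precursors should be compared with wild type across increasing salt. Moving on is justified only if both release normally without evidence of weakened binding.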